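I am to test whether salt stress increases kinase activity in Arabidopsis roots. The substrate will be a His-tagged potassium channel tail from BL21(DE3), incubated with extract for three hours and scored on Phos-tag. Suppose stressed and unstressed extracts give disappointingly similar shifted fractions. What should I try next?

I am trusting a standard stock to contribute nothing. Such stocks have quirks of their own, which get charged to the experiment. In worms, two copies of a transgene meant to activate egg-laying neurons can damage them, for unknown reasons, and could mimic a signalling defect.

My stock is the expression host. Any phosphate it adds would raise both lanes and shrink their ratio, hiding a real response.

A fragment with no kinase domain can leave E. coli phosphorylated, probably by the host, though evidence is thin. So I will first run mine on Phos-tag with and without alkaline phosphatase. If a slow band responds, I will treat the batch, repurify it on Ni-NTA and recheck it. Then I will score only the gain over a reaction stopped at time zero.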